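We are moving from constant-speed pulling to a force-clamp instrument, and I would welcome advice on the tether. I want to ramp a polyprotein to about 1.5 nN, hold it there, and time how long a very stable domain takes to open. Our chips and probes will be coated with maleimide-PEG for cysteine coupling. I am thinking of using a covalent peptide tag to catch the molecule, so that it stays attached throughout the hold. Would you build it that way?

I would start with a strong reversible handle, because a covalent catch does not guarantee that the tether will reach your setpoint. In constant-speed pulling of GB1 and Cpe0147 C1 polyproteins on maleimide-thiol anchors, bench experience is that SpyTag/SpyCatcher gives lower maximum forces than Fgβ/SdrG, which gets past 2 nN. Those setups differ in their proteins too, so the covalent bond itself may not be at fault. A sustained hold with your protein is a different test, and you should check that the advantage carries over.

Put Fgβ on the construct and SdrG on the probe. Begin with pilot ramps, keeping only single tethers with the expected marker steps, and note how many reach 1.5 nN. Then try short clamps, because surviving a ramp does not show that a tether will last through a hold. When one detaches with the domain folded, record only that the domain survived that load for that long.

Make the reversible version first, and choose your clamp force and hold time from what the pilot sustains.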